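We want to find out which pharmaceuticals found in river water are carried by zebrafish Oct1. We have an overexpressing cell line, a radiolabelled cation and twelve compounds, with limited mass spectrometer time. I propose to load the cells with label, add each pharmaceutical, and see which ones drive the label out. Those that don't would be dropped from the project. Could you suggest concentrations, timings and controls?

Save your mass spectrometer time for the compounds you intend to drop. Failure to drive out label does not exclude transport, because a substrate can slow efflux. In HEK293 cells overexpressing OCT1, 10 µM sumatriptan leaves about twice as much preloaded dobutamine inside, probably because it inhibits export through the transporter. This does not predict how your fish transporter will behave, but it gives you reason to check.

1. Load with 1 µM probe for 60 minutes and wash twice with 37 °C buffer, assuming that is your host line's normal temperature. Add buffer alone or buffer with 10 µM pharmaceutical.
2. Count the remaining label at 2, 5 and 10 minutes. Add a time-zero sample to verify equal loading and a sub-minute sample to catch early loss.
3. Divide treated counts by buffer counts at each time. Values below one mean faster loss, and values above one mean retention.
4. Load empty-vector and expressing cells to similar levels. Count cells and buffer at 0 and 2 minutes, with and without each compound. Acceleration that depends on Oct1 is trans-stimulation. Slowing only in expressing cells requires Oct1, if only for the compound's entry, whereas slowing in both suggests a different route.
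5. For every compound without transporter-dependent acceleration, try direct uptake first. Incubate both lines with it, wash, and compare the amount of pharmaceutical per milligram of protein.

If you also run uptake inhibition, start with 2 µM probe and 20 µM partner, and swap their roles, since interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Keep negative values, which show enhanced accumulation and make the pair worth testing for slowed efflux. Confirm enhancement across 0.3 to 50 µM of both compounds.

Keep every counterflow-negative pharmaceutical in the project until you have measured its own uptake.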